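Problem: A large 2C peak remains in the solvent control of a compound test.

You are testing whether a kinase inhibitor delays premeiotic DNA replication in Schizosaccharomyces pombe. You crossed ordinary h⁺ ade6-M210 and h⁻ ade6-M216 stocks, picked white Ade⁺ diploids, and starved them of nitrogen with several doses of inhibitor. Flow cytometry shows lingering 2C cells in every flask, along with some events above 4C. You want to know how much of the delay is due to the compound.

Likely cause: Adenine selection maintains diploidy but does not stabilize mat1. Some cells in these cultures express only one mating type. Because meiosis needs both, they should stay at 2C and look inhibited at any dose. Others mate or clump, swelling the higher peaks. Neither white colonies nor bulk PCR excludes this mixture.

Remedy: Replace the strain. The first two steps matter most.

1. Make prototrophic mat1-P and mat1-M parents that both carry H1Δ17, which prevents mating-type switching.
2. Link natMX to one mat1 allele and hphMX to the other, so that double resistance requires both alleles.
3. Include differently colored reporters driven by the map3 (P) and mam1 (M) promoters. Put any gene deletion in both parents with a third marker.
4. Mate on malt extract agar. The next day, streak onto yeast extract agar with nourseothricin and hygromycin. Pick fresh colonies, since overgrown ones can enter meiosis.
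5. Inoculate minimal sporulation liquid with nitrogen but no amino acids at OD600 0.025. Grow overnight to 0.3–0.5, wash three times in nitrogen-free medium, and resuspend at 0.5. Divide among your treatments.
6. Gate out clumps, expecting to keep roughly 70–95% of cells.

Confirming the fix: Starved solvent controls should activate both reporters and sporulate within 24 hours without mating. Run mei3Δ to mark 2C arrest and mei4Δ to mark replication without spores. Inspect treated cells by microscopy, since 4C content does not prove meiosis. Events below 2C in wild type are probably spores.

If you cannot replace the strain: Add the reporters and analyze only small starved cells expressing both.

Limits: Switching is the inferred cause, because the remedy also changes the selection. The new population will be more uniform but may not be tightly synchronous, so sample several times at each dose. This remedy does not cover fresh zygotes or induction by Pat1 inactivation.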